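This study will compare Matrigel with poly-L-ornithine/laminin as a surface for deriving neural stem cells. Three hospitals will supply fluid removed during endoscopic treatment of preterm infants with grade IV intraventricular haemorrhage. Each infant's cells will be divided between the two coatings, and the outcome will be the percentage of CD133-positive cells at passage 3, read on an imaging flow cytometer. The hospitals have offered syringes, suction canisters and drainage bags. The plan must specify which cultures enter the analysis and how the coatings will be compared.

The primary analysis will include only cultures grown entirely from cerebrospinal fluid collected before irrigation began. Accepting every container would supply more material, but lavage cultures can be expected to be about one-quarter CD133-positive, against about two-thirds for the initial fluid. Because that difference is present after expansion, mixed sourcing would probably depress purity and could masquerade as a hospital effect.

**Collection.** Surgeons will attach a 50 mL syringe to the outflow channel, aspirate with minimal suction, cap it and record that no Ringer's solution had yet entered. Small samples will never be topped up with lavage.

**Culture.** Each syringe will be promptly centrifuged at 370 × g for 10 minutes, without red-cell removal. Pellets will be resuspended in DMEM/F12 supplemented with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 10 ng/mL LIF, and EGF and FGF2 at 20 ng/mL each, then divided equally between coatings. Medium will be renewed at 24–48 hours, and later passages seeded at 12,000 cells/cm². Transport conditions and initial density will be logged, as neither has an established optimum.

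**Identity.** Cultures will be checked for absent CD45, widespread SOX2, nestin and NKX2.1, and scant PAX6. CD34 expression alone will not lead to exclusion. CD133 will be measured before any magnetic enrichment.

**Comparison.** For each infant, we will subtract the CD133 percentage on poly-L-ornithine/laminin from that on Matrigel, and report the mean difference with its 95% confidence interval. Pooled samples and those of uncertain timing will be listed separately.

**Verification.** The source restriction has a narrow evidence base and concerns proportion rather than total yield. Each hospital will therefore also grow lavage separately from its earliest donors, for comparison with their initial fluid on the same coating at the same passage.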